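Fresh flavopiridol every morning does not guarantee that a zebrafish larva's target kinase stays suppressed. Within days, the phosphorylation that the drug first reduced can be back to normal, possibly because feedback supplies more kinase. Early samples are needed to see what inhibition does.

Similarly, a rotating rod that exposes a mutant mouse's clumsiness on first acquaintance can miss it after previous sessions, possibly because the animal learns to compensate. Untrained mice provide the check. Both challenges reveal less once the subject has a history with them, which bears on a question for users of our fly rigs.

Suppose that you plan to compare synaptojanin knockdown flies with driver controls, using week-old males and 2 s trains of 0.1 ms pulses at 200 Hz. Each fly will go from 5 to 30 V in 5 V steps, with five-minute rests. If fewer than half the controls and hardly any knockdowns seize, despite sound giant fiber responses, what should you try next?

By the top step, your flies also have a history, and it may be muting their response. The low steps are their days in drug or their practice runs. You could wrongly decide that our stimulator is too weak and your knockdown resistant.

Trains below threshold can apparently protect against later seizures, outlasting five-minute rests and affecting genotypes unequally, so those flies may have ordinary thresholds. Before lengthening the pulses, try fresh flies at 20, 25 and 30 V, provided that responders typically seize well below 20 V. Then randomise both genotypes between the two ladders and compare fractions seizing within each. If the knockdown's resistance disappears with the high start, report it as probably dependent on earlier stimulation.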